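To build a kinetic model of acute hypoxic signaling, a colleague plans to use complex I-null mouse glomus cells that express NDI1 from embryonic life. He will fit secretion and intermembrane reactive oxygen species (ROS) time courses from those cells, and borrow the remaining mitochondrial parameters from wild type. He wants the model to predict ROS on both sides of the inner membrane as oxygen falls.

Matching intermembrane traces can conceal opposite matrix responses. Hypoxia lowers matrix ROS in normal glomus cells but raises them with NDI1, whether or not complex I remains, so borrowing the wild-type response gives the wrong sign.

He should record matrix-targeted roGFP in wild type and in knockouts with and without NDI1, avoiding GFP reporters. The 400/484 nm excitation ratio, which increases with oxidation, should span baseline, hypoxia and reoxygenation, followed by a 0.1 mM hydrogen peroxide check. I recommend fitting the matrix separately to those traces and modeling a functional rescue with altered matrix signaling.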